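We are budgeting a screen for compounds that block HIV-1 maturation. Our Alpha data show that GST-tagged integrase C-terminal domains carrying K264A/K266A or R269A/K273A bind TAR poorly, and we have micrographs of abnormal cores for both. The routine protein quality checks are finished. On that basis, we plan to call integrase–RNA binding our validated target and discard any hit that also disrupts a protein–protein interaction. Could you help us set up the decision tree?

Revisit the target assignment before adopting that rejection rule. Host INI1/SMARCB1 needs the same integrase residues as TAR, and both of your mutants impair the two interactions to a similar degree. Folding, catalysis and LEDGF checks miss this overlap. Your rule could therefore discard compounds that act on exactly the surface you care about. Keep your existing controls and proceed as follows.

1. Prepare His-SUMO-tagged INI1 spanning residues 183–304. Avoid 183–265, which contains Rpt1 but binds poorly.

2. Titrate the wild-type domain against this fragment and biotinylated TAR, then compare mutants in parallel Alpha assays below saturation. Hold NaCl around 100 mM. At 500 mM, RNA binding weakens while INI1 binding persists, which distorts the comparison.

3. Express each result as (mutant − background)/(wild type − background). Run W235F as the control retaining both partners and W235E as the control losing both.

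4. With the wild-type domain, compete TAR against INI1 and INI1 against TAR, and fit four-parameter curves. Expect similar IC50 values and little effect from an unrelated stem-loop. These values depend on your assay and are not affinities.

5. Verify the losses with full-length integrase by pull-down or co-immunoprecipitation. This matters especially for K264A/K266A, whose INI1 defect rests on isolated-domain evidence. If virion lysates remain from the imaging work, blot equal particle amounts for INI1. W235E or R228A samples would serve as incorporation-negative references.

The deciding question is whether RNA binding falls while INI1 binding stays near wild type, judged against W235F and your replicate scatter. Expect neither mutant to qualify. Depleting INI1 will not resolve this, because particle production then suffers.

Unless you obtain a separating mutant or independent evidence, describe your target as the shared C-terminal surface. Profile hits against both partners and keep the dual blockers. Which interaction drives maturation remains unsettled, and others, such as SAP18, are not excluded.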